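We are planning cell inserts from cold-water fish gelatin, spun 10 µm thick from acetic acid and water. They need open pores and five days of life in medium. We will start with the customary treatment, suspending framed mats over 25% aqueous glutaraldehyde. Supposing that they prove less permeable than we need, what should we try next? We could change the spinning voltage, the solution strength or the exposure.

Before changing any of those, consider that your stabilizing step also exposes the material to its own solvent. Anything finely divided tends to coalesce when softened, and it can do so before enough crosslinks form. Your chamber will be very humid, so I would suspect fused fibers. Adjusting the spinning could then waste weeks on pores that close afterward, while weaker glutaraldehyde risks a mat that dissolves.

Image the fibers before and after treatment. If they have merged, try spinning the gelatin onto about 175 µm of polyvinylpyrrolidone (PVP) fibers, and crosslink the intact stack over 25% solution for 90 minutes in a hood. With ordinary gelatin, the backing turns into a film while the fibers above retain their diameter, probably because PVP soaks up the water. It then supports clamping and dissolves on immersion.

I can't promise this for your fish gelatin, so run backed and bare mats together. If it works, about 100 measured fibers should show no thickening, and a quenched, washed membrane should survive five days in medium.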